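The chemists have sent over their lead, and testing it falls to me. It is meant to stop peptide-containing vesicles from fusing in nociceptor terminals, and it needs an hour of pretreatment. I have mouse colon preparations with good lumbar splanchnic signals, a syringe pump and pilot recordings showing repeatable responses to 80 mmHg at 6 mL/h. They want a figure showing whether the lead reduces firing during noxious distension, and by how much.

My first question is whether the stimulus recruits anything this drug could block. The pilot ramps last only about 100 seconds, and firing during those has no detectable substance P component. A working inhibitor could give me overlapping curves. I need prolonged high pressure, where about a third of the response becomes peptide dependent.

Here is what I will do.

1. I will keep 10 µM atropine and 10 µM nifedipine in the bath to stop contractions.
2. On spare tissue, I will time a fill to 120 mmHg at 1 mL/h. I want about 10 minutes, so I will adjust the rate if necessary and then fix it.
3. Each experimental colon will get two ramps to just 40 mmHg at that rate. They must agree, and their mildness should limit release before dosing.
4. Separate preparations will receive the lead, vehicle or the NK1 antagonist aprepitant (10 µM), for an hour and throughout testing.
5. I will run a single slow ramp to 120 mmHg.
6. At each pressure, I will compute 100 × (firing − resting firing) / (peak increase on the second reference ramp). Vehicle should peak at around two and a half times the reference.
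7. I will compare curves and areas across groups, and verify that compliance has not shifted.

Support for this protocol is slim, and nobody should assume that duration alone explains it. If aprepitant does nothing here, I have not shown substance P recruitment and cannot call the lead inactive.

I will also try brief ramps separately. Inhibition confined to long ramps would fit a peptide mechanism, whereas inhibition of both would point to transduction or excitability. To distinguish reduced release from receptor blockade, I can assay bath substance P with thiorphan and captopril (10 µM each). My figure legend should say that 120 mmHg exceeds physiological pressure.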